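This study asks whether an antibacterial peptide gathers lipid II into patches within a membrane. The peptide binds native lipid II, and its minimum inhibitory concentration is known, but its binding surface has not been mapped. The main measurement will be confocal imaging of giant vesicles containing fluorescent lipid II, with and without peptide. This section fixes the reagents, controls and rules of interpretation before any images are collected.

Label lipid II at the omega end of its undecaprenyl tail, and confirm the outcome without dye. The customary site, the stem lysine, may lie within the region this peptide needs for binding or assembly. A dye there can leave vesicles completely uniform even though the peptide clusters native lipid II. The pyrophosphate, sugars and pentapeptide will therefore stay unmodified.

**Probe.** We will phosphorylate omega-azido undecaprenol and convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. The product (0.1 mM) will react with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight in darkness at room temperature. DEAE cellulose purification and a phosphate assay will follow.

**Imaging.** DOPC vesicles with about 0.4 mol% probe will be electroformed in 300 mM sucrose, added to peptide in 300 mM glucose on BSA-coated slides, and excited at 488 nm. Patches count only if untreated vesicles lack them.

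**Negative results.** Before accepting one, we will try a second label position and compare binding to labelled and native lipid II. Preserved binding will not be taken as preserved assembly.

**Confirmation.** We will examine supported bilayers containing 1 mol% native lipid II by atomic force microscopy, alongside bilayers without it.

**Physiological relevance.** Because neutral membranes can favour structures absent from bacteria, we will repeat the work in 1:1 DOPC/DOPG, with and without 1 mM calcium. A titration will show whether assembly begins near the minimum inhibitory concentration.

**Limits.** The evidence on label position is qualitative and comes from one ligand, and a tail dye could disturb a peptide that engages the tail. The dye-free result will therefore carry most weight. Patches alone will not be reported as proof of peptide oligomerisation or of a killing mechanism.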